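Measuring against a reference that also moves can erase an effect or invent one.

Cells display protein fragments on carrier molecules. Rapidly destroying an abundant protein can raise both its displayed fragment and the carrier total, probably because fragments are in short supply. Fragment per carrier then understates the increase.

Exon arrays detect splicing by comparing each gene segment's change with the whole gene's. When software exaggerates the gene's change, segments of rising genes falsely appear skipped. In both cases, the reference misbehaves unseen.

**Exercise.**

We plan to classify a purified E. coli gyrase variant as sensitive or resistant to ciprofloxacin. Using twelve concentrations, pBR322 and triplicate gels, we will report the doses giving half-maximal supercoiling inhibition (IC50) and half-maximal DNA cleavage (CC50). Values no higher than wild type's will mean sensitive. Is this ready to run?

**Solution.** "Half-maximal" conceals a reference, and a response that shrinks along with its reference looks intact. Each enzyme's cleavage plateau corresponds to the carrier total or the whole gene, so a resistant variant could pass.

The plan needs another measurement. A variant can keep its IC50, and even lower its CC50, while maximal cleavage collapses. Titrate to saturation at matched enzyme and DNA concentrations, checking drug-free activity. Express linear plasmid as a percentage of input, subtract each enzyme's drug-free baseline, and compare plateaus. Write "sensitive" only if both plateau and potency are preserved.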